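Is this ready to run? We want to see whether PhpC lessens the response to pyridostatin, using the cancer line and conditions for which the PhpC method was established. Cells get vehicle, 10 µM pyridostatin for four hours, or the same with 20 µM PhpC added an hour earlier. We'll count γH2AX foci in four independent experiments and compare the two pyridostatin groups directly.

You are judging an inhibitor by final values, which can mislead when it raises the readout by itself and so conceals what it suppresses. That is a real concern with the quadruplex probe azMultiTASQ in pre-extracted, fixed cells. There PhpC alone can increase foci, mainly in the cytoplasm, and the ligand's effect must be measured from a PhpC-only baseline.

Such masking needs a shifted baseline, however, and you are counting γH2AX, which PhpC alone leaves unchanged under these conditions. Both groups start from the same level, so fewer foci means a smaller response. Run it as written, keeping thresholds fixed, confirming induction over vehicle and comparing the two groups directly.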